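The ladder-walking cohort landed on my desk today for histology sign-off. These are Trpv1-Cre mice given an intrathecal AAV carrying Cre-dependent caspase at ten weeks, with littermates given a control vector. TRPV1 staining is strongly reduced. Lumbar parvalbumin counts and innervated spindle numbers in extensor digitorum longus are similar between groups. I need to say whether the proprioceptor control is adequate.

Could I be missing a loss confined to the back? That risk arises when Trpv1-Cre meets an inherited ablation allele, because embryonic expression causes recombination in some back proprioceptors. Limb proprioceptors are molecularly different, so I would then need thoracic ganglia, back muscle and median motor column boutons.

But our caspase construct arrived at ten weeks. Only cells making Cre from then on can activate it, and embryonic Cre is long gone. The lumbar and leg checks are suitable here. I will sign off on them and let the ladder testing proceed.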